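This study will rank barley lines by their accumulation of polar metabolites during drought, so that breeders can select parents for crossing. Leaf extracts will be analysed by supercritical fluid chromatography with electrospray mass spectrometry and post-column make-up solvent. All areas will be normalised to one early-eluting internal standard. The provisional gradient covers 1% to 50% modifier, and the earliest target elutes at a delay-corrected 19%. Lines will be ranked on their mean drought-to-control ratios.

The customary approach is to start low enough to retain the standard and accept the method once retention times repeat, but this leaves the standard's area untested. In CO2-rich mobile phase the spray can pulse, even with make-up solvent. A randomly low standard area would inflate every metabolite in that injection and could promote an ordinary line.

We will therefore begin the gradient at about 15%, four points below the earliest target. Because the evidence for this adjustment is limited, it will be verified before any line is ranked. Spiked pooled extract will be injected six times from 15% and six times from 1%, and relative standard deviations will be tabulated for the standard's raw area, each target's area and each ratio.

The higher start will be adopted if precision is at least as good and early targets remain resolved. If the standard no longer clears the solvent front, or normalised values scatter more than raw target areas, it will be replaced with a compound eluting among the targets. Rankings will use only data acquired with the verified method.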